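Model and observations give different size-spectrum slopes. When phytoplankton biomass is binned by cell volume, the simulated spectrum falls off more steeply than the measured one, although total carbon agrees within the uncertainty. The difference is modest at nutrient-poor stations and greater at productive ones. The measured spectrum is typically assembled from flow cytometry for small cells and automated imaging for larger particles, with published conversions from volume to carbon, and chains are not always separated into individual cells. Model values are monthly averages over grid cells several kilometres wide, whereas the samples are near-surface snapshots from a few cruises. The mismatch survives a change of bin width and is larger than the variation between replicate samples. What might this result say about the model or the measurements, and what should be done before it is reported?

The model probably puts too little carbon in large cells in productive water, but unseparated chains bias the measurements in just the way that would mimic this. Rule that out before blaming the model.

1. Match the definition of size. If the model represents single cells, count cells per chain in a subset of images and redistribute their carbon. A shrinking gap at productive stations implicates chains.
2. Check the instrument join and conversions. Fit cytometry and imaging separately, inspect their overlap, and try alternative carbon conversions, including one for diatoms, whose vacuoles reduce carbon density.
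3. Match the sampling. Use daily surface output for the cruise dates if possible, or compare at similar chlorophyll, since monthly means dilute blooms.
4. Fit both spectra with the same normalization and size range, omit poorly counted bins, and bootstrap the slope difference by station or cruise. Replicates do not capture systematic error.

If the gap survives, examine the large classes' budgets for excessive grazing, slow growth or rapid sinking, and check whether small cells are undergrazed. If grazers of different sizes share one low-prey refuge, it may overprotect small cells, so test whether a feeding threshold rising with grazer volume flattens the slope (provisionally 0.012·V^0.27 mmol C/m³, with V in µm³). Size-fractionated chlorophyll offers a useful cross-check, although filters also retain chains.

Report both slopes with intervals, separately for poor and productive stations, and show how much each correction changes them. Agreement in total carbon does not validate size structure, and a remaining mismatch is worth reporting without tuning it away.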